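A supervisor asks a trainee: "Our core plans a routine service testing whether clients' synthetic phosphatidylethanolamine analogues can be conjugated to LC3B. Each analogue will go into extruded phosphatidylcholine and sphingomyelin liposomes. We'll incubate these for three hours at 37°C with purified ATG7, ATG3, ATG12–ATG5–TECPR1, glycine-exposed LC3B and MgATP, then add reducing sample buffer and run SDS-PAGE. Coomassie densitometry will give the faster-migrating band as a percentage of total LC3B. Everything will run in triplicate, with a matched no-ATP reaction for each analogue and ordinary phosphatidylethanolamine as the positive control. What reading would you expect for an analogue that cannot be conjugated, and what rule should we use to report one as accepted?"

My first expectation is zero, since an analogue that cannot accept LC3B cannot form LC3B-II. But reading the faster band as lipidated protein rests on experience with natural phosphatidylethanolamine, where conjugation is efficient and dominates other products. Here the informative samples will have poor acceptors or none, with active enzymes running for three hours. I need to consider what LC3B does under those conditions.

The liposomes themselves look suitable. Sphingomyelin recruits TECPR1, and neither it nor phosphatidylcholine has a free amine to compete with the analogue. LC3B already has its glycine exposed, and the positive control checks enzyme activity. Thioesters with ATG7 and ATG3 should largely break in reducing buffer, and any surviving protein conjugates would run higher.

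However, ATG7 will still adenylate LC3B and load ATG3 without a lipid acceptor. Activated LC3B can then hydrolyze, persist as adenylate, or react with small nucleophiles in the buffer, and possibly with its own lysines. Hydrolysis just restores the starting material, but the other products could migrate differently. I half remember a faster, nonlipidated LC3 species in such reactions being attributed to the adenylate, though I would not rely on that assignment. Mobility alone cannot identify what is attached.

The no-ATP control does not settle this, because it eliminates these side products along with true conjugation. Triplicates would simply reproduce the error. A nonconjugatable analogue might therefore read near zero or give a real, ATP-dependent faster band, and I cannot put a percentage on it. The appropriate blank is the complete reaction, including ATP, with analogue-free liposomes. Even that is imperfect, since an analogue could alter membrane recruitment and hence side-product formation without being conjugated.

I would add that blank to every run and treat a signal reproducibly above it, with a working positive control, as a candidate. I would report acceptance only after intact-protein mass spectrometry shows LC3B plus the analogue minus water. With only the no-ATP comparison, the service risks certifying analogues that were never attached.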